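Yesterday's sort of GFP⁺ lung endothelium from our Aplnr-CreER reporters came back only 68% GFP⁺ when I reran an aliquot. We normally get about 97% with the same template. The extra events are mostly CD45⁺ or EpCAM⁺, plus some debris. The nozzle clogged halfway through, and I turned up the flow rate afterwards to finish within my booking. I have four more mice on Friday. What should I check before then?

My best bet is that the clog shifted the breakoff and left the drop delay wrong, so the sorter deflected neighboring drops. The higher flow rate probably added to this through more coincident events and poorer doublet discrimination, especially in a yield mode. With a template that normally gives 97%, I wouldn't suspect the mice.

Before Friday, I would do the following:

1. Review yesterday's files. Plot scatter and GFP against time if you recorded across the clog, and compare event rates and stream settings. Confirm that the contaminants are GFP negative and that the sort mode was purity.
2. Clean or replace the nozzle, inspect its seal, and clean and dry the deflection plates with the voltage off. Once the stream is stable, reset the drop delay with beads and check the side streams for fanning.
3. Sort a mixture of fluorescent and blank beads, or spare cells, at your usual rate and yesterday's. If only the fast sort is impure, rate is the problem. If both are clean, a temporary delay error or clumpy sample is likely. If both fail, ask the core to inspect the instrument.
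4. Exclude carryover by flushing the line and running buffer until it is quiet before any reanalysis. Residual unsorted lung would give these same contaminants, so yesterday's sample could be better than it looked.

On Friday, include DNase I in the digest, resuspend in buffer with 2% FBS and 1 to 2 mM EDTA, and filter through 35 to 40 µm mesh just before loading. Use a 100 µm nozzle, strict singlet gates and a dump gate for CD45, EpCAM and dead cells. Check purity after the first few thousand cells. After any clog, change the collection tube and redo the drop delay.

Extend your booking now if you can. Otherwise, magnetic CD45 depletion will shorten the sort considerably. If a sample still comes out impure, sort it again, accepting that you may lose half the cells.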